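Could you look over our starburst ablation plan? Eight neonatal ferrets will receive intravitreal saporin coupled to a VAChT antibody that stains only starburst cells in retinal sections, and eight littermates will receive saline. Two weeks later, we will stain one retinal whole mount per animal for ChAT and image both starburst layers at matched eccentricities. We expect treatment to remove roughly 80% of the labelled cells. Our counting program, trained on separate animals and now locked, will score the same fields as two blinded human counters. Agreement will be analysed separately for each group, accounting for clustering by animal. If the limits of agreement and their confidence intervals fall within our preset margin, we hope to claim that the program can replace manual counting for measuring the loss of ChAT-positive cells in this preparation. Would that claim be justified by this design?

The treated retinas are where your program is most likely to struggle. Saporin can leave debris and shrunken, faintly stained survivors, so a program that handles a healthy mosaic well might count fragments or skip real cells. With only about a fifth of the cells remaining, a few such errors per field would matter, and a pooled analysis could hide them. But you are assessing agreement separately in each group, so a failure peculiar to damaged tissue should show up.

Could the agreement look better than it is? Training on separate animals and locking the program prevent tuning to these images, and using the same fields means that regional density differences cannot enter the comparison. Your counters may guess the treatment from a depleted field, but that would not tell them the program's answer. Eight animals per group is modest, yet because you account for clustering and require the confidence intervals to fit within the margin, too little information would tend to make you fail the test. Imaging both layers also checks the program among the different neighbours that each presents.

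A living starburst cell that stopped expressing ChAT would be missed by the program and the humans alike, and they could agree perfectly while overstating cell death. Staining might even return after your two-week time point. That would matter if you were claiming that the cells had died, just as damage to other neurons would matter if you were claiming that the toxin was selective. Your claim, however, is that the program measures the loss of ChAT-positive cells as people do. An unstained cell is properly absent from both counts, whatever became of it.

So yes, if the results meet your preset criterion in both groups, the claim is justified as you have worded it, for this preparation. I cannot tell you whether the program will pass, but I am confident that this is a fair test of it, and I would run it unchanged.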